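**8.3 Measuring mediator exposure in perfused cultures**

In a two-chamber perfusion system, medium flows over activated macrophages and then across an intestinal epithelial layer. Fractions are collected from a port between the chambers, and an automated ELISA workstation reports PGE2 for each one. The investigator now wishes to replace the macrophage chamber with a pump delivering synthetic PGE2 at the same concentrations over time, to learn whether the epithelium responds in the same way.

A pump programmed directly from these readings may overdose the epithelium. Whether perfused or grown in dishes, activated macrophages release PGD2, thromboxane and other cyclooxygenase products alongside PGE2. Recognition of these by the antibody is the likely, though unproven, reason an ELISA can read high. Automation does not change what an antibody binds, and the bias can survive both dilution and spike-recovery checks.

The pump profile should instead rest on isotope-dilution liquid chromatography with tandem mass spectrometry (LC-MS/MS).

Clear each fraction of cells, split it between the two assays, and snap-freeze it at once. Before extraction, add a known quantity of deuterated PGE2-d4, about 2–3 ng per mL, to compensate for losses. Perform three successive extractions, using acidified isopropanol with hexane, then hexane, then chloroform with methanol. Combine and dry the organic phases, and take up the residue in 100 µL methanol.

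Separate the extract on a C18 column. In negative mode, record m/z 351.2→271.1 for PGE2 and 355.2→275.1 for PGE2-d4. The first transition also detects PGD2, so separation must be demonstrated with authentic standards. An acceptable peak spans at least seven points and has a signal-to-noise ratio of five or more.

Calibrators run alongside convert the PGE2/PGE2-d4 area ratio into nanograms. Division by the original aliquot volume gives the concentration, with 1 ng/mL corresponding to 2.84 nM. Verify performance using medium blanks and known PGE2 additions.

Experience is not uniform across laboratories, so calculate the ELISA/LC-MS/MS ratio for each fraction. Values near one justify using the workstation in that system. New cells or treatments require a new comparison because the lipid mixture may change.

Without mass spectrometry, the profile represents immunoreactive prostaglandins and is a probable upper estimate of PGE2. Scale the infusion downward in threefold steps across a hundredfold range, making no claim of matched exposure.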